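Ultraviolet purity ratios are meant to tell a biologist whether a DNA extract is worth using. Yet soil-kit extracts of coffee roots can score dreadfully and still reveal fungi by PCR, because the contaminants need not block the reaction, and little DNA is required. A standard drawn from ideal samples can reject usable ones, and nobody finds out unless the rejects are tested.

Now consider a job in genomics.

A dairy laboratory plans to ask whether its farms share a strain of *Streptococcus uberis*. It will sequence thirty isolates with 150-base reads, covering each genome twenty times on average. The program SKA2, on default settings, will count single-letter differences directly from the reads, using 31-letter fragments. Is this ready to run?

Here, too, material is accepted or rejected before anyone examines it, and a rigid standard costs us the real cases with the least impressive credentials. SKA2 treats any fragment seen fewer than five times as an error. Twentyfold coverage sounds ample, but a whole fragment appears at most sixteen times on average, quality filtering cuts that further, and each site must survive in both isolates being compared.

Correct but scarce fragments thus go the way of the usable root extracts. Most true differences can disappear, suggesting that farms share a strain when they don't.

The laboratory should first let its data set the minimum. It should run `ska cov`, including the least covered isolates, inspect the dip between rare errors and true fragments, and run `ska build` with that `--min-count`. At this depth, expect about 3, recovering roughly nine differences in ten. Since that estimate comes from simulation, compare the clusters across thresholds, and sequence deeper if they remain unstable.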